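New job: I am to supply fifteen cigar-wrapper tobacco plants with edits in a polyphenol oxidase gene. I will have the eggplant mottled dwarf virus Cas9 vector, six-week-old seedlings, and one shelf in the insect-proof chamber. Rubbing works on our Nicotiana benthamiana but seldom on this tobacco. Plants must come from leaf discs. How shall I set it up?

I need a living bridge, and I notice that I am choosing its direction from a textbook picture of sugar movement. That picture says where material travels. It cannot tell me how much tissue a multiplying passenger ends up occupying.

Following it, I would put the wrapper tobacco on top and probably forfeit about two thirds of the editing. Tobacco does better as the stock, perhaps because more of it becomes infected, though the evidence is slim.

So I will cleft-graft N. benthamiana onto tobacco that keeps several leaves and buds, wait seven days, and inoculate two scion leaves. I will sequence young tobacco leaves a week after they show symptoms. Then I must halve that frequency to forecast edited plants, since infected cells seem to lose out in culture. Leaves at 60% mean about 30%, or fifty regenerants for fifteen. I will aim for 65.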